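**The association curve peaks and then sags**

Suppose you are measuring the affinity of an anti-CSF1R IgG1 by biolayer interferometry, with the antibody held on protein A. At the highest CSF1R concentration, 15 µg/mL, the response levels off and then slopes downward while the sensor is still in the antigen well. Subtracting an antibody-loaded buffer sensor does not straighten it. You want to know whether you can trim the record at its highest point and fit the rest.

**Likely cause.** The sensor may be shedding antibody. Antigen binding weakens the retention of some IgG1 antibodies on protein A, and CSF1R is among the antigens with which this occurs. A reference that never meets antigen cannot register the added loss.

**Why trimming fails.** In an affected pair, the peak is simply where signal gained from binding equals signal lost through release. It is not equilibrium, and the points before it already include some loss.

**Diagnosis.**

1. Prepare three sensors with your antibody and one with an unrelated antibody, all equally loaded.
2. Place your antibody in 15 µg/mL CSF1R, in an unrelated protein and in buffer. Place the unrelated antibody in the same concentration of CSF1R.
3. Follow all four for two hours and view them without subtraction.
4. Count the pair as affected if your antibody in CSF1R is the only one to decline faster than the buffer sensor. If it also sinks below that sensor's trace, release is confirmed. The two unrelated controls tell you whether the decline depends on specific binding.

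**Remedy.**

1. Attach the affected antibody covalently to amine-reactive sensors.
2. Repeat the long exposure at 15 µg/mL and check that the sag is gone. Coupling is a practical alternative, but it is not proven to improve the constants.
3. Collect a fresh concentration series on that surface.

Where capture is unavoidable, brief associations with dilute antigen are the first thing to try, though a tidier curve may carry the same bias.

**Action.** Set the trimmed fit aside and run the four sensors. Once they identify the pair as affected, remeasure it on a coupled surface that no longer sags.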